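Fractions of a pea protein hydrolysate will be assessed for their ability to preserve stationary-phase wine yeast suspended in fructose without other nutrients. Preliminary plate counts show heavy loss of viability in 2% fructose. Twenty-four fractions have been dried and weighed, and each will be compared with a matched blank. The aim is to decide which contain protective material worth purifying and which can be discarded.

Selection of the sugar concentration will precede any ranking. With glucose, 2% lies well past the onset of maximal killing and can obscure nutrient rescue by orders of magnitude. Whether fructose behaves likewise in wine yeast is uncertain, so both a low and a high level will be examined.

Cells of uniform age and density will receive 0, 2, 4, 6, 8, 10, 20 or 110 mM fructose, with equal sorbitol, temperature and incubation time. The screening level will be the first beyond which killing stops increasing, provided that this does not reflect the plating limit. A dilution series of each fraction will run at that level, at 110 mM and without sugar.

Activity will equal the log10 drop in colony count for the blank minus the drop for the fraction. Its difference between sugar levels will be estimated with a confidence interval.

Fractions active only in low fructose will advance as dose-dependent hits, after an assay confirms that sugar remains. Failure at 2% alone will never justify discarding a fraction.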